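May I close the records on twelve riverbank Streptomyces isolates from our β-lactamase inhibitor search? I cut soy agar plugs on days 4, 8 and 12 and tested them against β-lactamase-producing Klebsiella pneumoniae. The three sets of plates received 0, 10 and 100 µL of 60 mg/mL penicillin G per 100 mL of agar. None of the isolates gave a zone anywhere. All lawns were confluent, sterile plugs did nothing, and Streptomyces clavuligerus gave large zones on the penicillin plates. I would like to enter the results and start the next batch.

The usual reading is that blank plates beside a working control mean a negative result, and its weakness is that a strong control cannot vouch for the detection of weak producers. That matters when the only penicillin dose is 6 µg/mL, where partly inhibited enzyme can probably still keep the lawn alive. Such negatives need another test at 60 µg/mL alongside a penicillin-free plate.

Your volumes, however, work out to 0, 6 and 60 µg/mL. You have already given weaker activity its chance to show, so your reading stands and no dose retest is needed. I would finish as follows.

1. Enter the control results with the batch. The confluent high-dose lawn shows that the indicator tolerated the penicillin, the sterile plugs show that the medium caused no clearing, and the S. clavuligerus zones show that the plates responded to an inhibitor.

2. Enter all three sampling days. Production can rise and disappear as a culture ages, and your samples cover the usual time as well as a point on either side.

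3. Give each isolate this entry: "β-lactamase inhibitor activity was not detected in soy agar plugs on days 4, 8 and 12 with 0, 6 and 60 µg/mL penicillin G." Add the identity of your indicator strain.

4. Note that the penicillin-free plates showed no antibiotic activity against that indicator either.

5. Close the batch without nitrocefin assays or HPLC. Those serve to confirm hits and identify clavulanic acid, and you have no hits to follow up.

6. Start the next batch with the same design. If it yields a confirmed weak producer, keep that strain as a control for future runs.

Keep the words "not detected" in any summary. The higher dose is a working choice based on limited evidence, and these isolates might behave differently on another medium. Neither point is a reason to delay moving on.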